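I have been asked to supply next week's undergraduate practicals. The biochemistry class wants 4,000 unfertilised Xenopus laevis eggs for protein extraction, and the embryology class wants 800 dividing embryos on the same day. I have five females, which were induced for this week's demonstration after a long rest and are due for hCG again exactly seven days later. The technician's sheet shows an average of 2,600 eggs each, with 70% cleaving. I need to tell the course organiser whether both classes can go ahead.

These two orders need different calculations, because one depends only on egg number and the other also depends on fertilisation.

I will start by copying out each female's egg count and cleavage proportion, checking that about 200 eggs were scored. My instinct is to mark down the clutch sizes, since oocytes grow slowly. However, the ovary contains every stage, and laying once does not noticeably reduce the next clutch. I can pencil in 13,000 eggs again, which easily covers the biochemists.

The embryologists need the allowance. Eggs from a repeat induction may fertilise less well, so I will use 0.65 times the earlier proportion, giving 0.455. Dividing 800 by 0.455 gives about 1,760 eggs, whereas this week's rate would have suggested only 1,140. That means roughly half as many dishes again. Both classes together need under 5,800 eggs, so I can say yes. Had I needed every egg already, I would have had to add frogs and keep the dishes per frog unchanged.

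I will use all five females and avoid mixing their eggs, since one may lay little or fertilise badly. I will inspect the first divisions early enough to inseminate more.

I am less sure of the cleavage penalty than of the egg supply. It may be smaller, and it is an extrapolation for squeezed eggs with high starting rates. Over several course cycles, I will divide mean repeat cleavage by mean initial cleavage and use that instead. Rested females fertilised with the same sperm on the same day will help me tell a poor morning from an effect of re-induction.

Before replying, I must confirm that our ethical approval covers this schedule, because a second ovulation temporarily raises stress hormone levels further. The frogs then get three months off. This guidance rests on young, well-fed adults, and I cannot stretch it to weekly classes all term.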